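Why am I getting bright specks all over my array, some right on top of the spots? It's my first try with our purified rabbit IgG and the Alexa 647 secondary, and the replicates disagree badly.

Those are most likely antibody aggregates, usually from the fluorescent secondary. They land at random, so any that hit a spot will wreck your replicates. Spin both stocks at about 15,000 g for ten minutes at 4 °C, pipette from the top, and dilute just before use. Start with the secondary at 0.5 to 1 µg/mL and the rabbit IgG at 1 to 10 µg/mL.

To find the source, scan an untouched slide, then run buffer-only, secondary-only and complete wells, comparing spun and unspun antibodies.

- Specks that appear with secondary alone implicate that reagent. Replace the vial if spinning doesn't help.
- Specks that need the primary suggest aggregated rabbit IgG, which is common after acid elution. Use a low-binding 0.22 µm filter, then SEC if they persist.
- Specks with buffer alone suggest undissolved blocker, dust or dried salt. Filter all buffers, keep the slide wet throughout, and finish with a brief water rinse and spin dry.
- Specks on the untouched slide are worth raising with the supplier.

You may be able to rescue this scan by flagging affected spots and using median pixel intensities, which resist small specks much better than means. Repeat any hit that rests on a single clean replicate. Before storing the antibodies, make single-use aliquots, because repeated thawing creates more aggregates.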